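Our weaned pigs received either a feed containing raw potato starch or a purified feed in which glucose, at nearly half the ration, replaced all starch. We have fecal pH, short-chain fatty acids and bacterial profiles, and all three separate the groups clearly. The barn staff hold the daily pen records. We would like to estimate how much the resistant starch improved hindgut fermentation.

Two things changed between these feeds, so, roughly:

Observed difference = effect of resistant starch + effect of avoiding the glucose load.

The second term can dominate. Dogs given around 45% glucose can develop diarrhea, probably because sugar pulls water into the bowel. Their feces become less acidic, poorer in fatty acids and microbially different. Reports are mixed, and pigs may tolerate more, so examine that term directly: get the pen records and summarize stool consistency, fecal dry matter, intake and growth for each feed.

If the glucose group scoured, you have one equation with two unknowns. Report diarrhea as the likely explanation and the starch effect as undeterminable. Dividing acids by the dry matter fraction corrects only for water. If nobody scored stools, say that diarrhea remains a likely explanation.

To eliminate the second term, pilot a pregelatinized starch control, add several assayed resistant starch levels, and compare every tolerated pair. Be prepared for small differences, since quadrupling a low level can leave total acids and bacteria nearly unchanged.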